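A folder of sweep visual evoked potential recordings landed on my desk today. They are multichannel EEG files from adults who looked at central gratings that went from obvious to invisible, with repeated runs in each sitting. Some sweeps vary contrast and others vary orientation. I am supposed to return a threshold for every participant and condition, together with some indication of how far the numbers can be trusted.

What I am really locating is the point where the response sinks into noise. My habit is to use the whole-head average, but that would leave the common posterior background in place and could add muscle noise from distant sites. If the response is tightly centered on Oz, its neighbors should share more of its noise than its signal. Subtracting them could be worth the lost amplitude.

I'll repair bad channels first, because a small reference magnifies their influence, and look for that tight peak on an average-referenced map. A wide or one-sided response would make me doubt the plan, as would noise that is mostly separate at each electrode.

Then I'll remove the mean of Oz, O1, O2, POz and Iz from each channel. Having Oz in its own reference feels odd, but the algebra leaves 0.8 of the difference between Oz and its neighbors' mean. It is essentially a Laplacian, and z ignores the scaling.

For each step I'll average the trials as waveforms and only then take the Fourier amplitude at the response frequency, meaning the reversal rate for reversing gratings. My z is that amplitude minus the noise-bin mean, over the noise-bin standard deviation. If these are one-second steps at 20 Hz, I'll use six bins per side and skip the two touching the response.

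I need one electrode per person and condition, whichever has the top mean z in the more visible half. Pooling the five cluster traces would just give zero. Going from strong to weak, I'll put the threshold at the last nonsignificant step where at least three of the four before it exceed 2.33.

The support for this is narrow, so I'll also process everything with the whole-head average. For each stimulus type I'll compare z-scores, failed estimates and ICC(3,1) across runs, bootstrapping participants for intervals on the differences. My report must say that neither day-to-day stability nor agreement with perception has been checked.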